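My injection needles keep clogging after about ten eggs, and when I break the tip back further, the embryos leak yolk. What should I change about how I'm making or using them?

My best bet is particles in the injection mix, with a needle shape that leaves no room to break it back. Clean up the mix and use a fresh needle, since reopening the tip soon makes it wide enough to tear embryos.

- Spin the mix at top speed for 5 to 10 minutes and load 2 to 3 µl from the top. Filter the phenol red and buffer, and use dust-free filament capillaries.
- If yolk is entering the tip, add just enough balance pressure to stop backflow. Keep the tip submerged between eggs so it doesn't dry.
- If the needle widens quickly behind the tip, pull a longer taper by raising the heat in small steps. Break it at an angle to about 5 to 10 µm, then calibrate to 1 nl, a 124 µm drop in mineral oil.

To tell these apart, fire fifty pulses into medium without touching an egg. Blocking there implicates the mix, whereas blocking only after injections points to yolk or chorion debris. If even plain buffer blocks, the opening is too fine or the glass is dirty.

When one clogs, use the clear function or wipe it gently through agarose, then recheck the drop size. Pull several spares beforehand, and if clogging persists, repurify or dilute the sample.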